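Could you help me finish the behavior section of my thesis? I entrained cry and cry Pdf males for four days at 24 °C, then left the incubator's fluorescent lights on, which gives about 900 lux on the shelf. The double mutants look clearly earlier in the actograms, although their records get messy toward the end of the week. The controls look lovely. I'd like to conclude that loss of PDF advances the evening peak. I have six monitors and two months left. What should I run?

Spend that time varying the brightness. Flies without CRY still sense light through their visual system, and when PDF is also missing, their phase depends strongly on intensity. Your early mutants could peak several hours late in dim light. Controls barely respond, so their tidy records cannot reassure you, and neither can another run at 900 lux. Here is what I would do.

1. Set up roughly 30, 300 and 1,000 lux, using neutral-density filters for the dimmer levels. Measure at the tubes, and note the lamp type and irradiance if you can.
2. Load about 30 males of each genotype per level. Give everyone identical entrainment, and check that all positions stay at 24 °C.
3. Record nine days of constant light, but get each fly's phase from the peak of a cosine fitted to day two. The messiness you noticed is expected after four or five cycles and makes long regressions unreliable.
4. Tabulate rhythmicity and period for every group. Over half the double mutants may score arrhythmic across days three to nine. Expect their periods to be about two hours shorter, so even day two includes drift.
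5. Find the circular means, subtract control from mutant at each level, and apply ((difference + 12) mod 24) − 12. Negative values mean earlier peaks.
6. Resample flies within groups and recalculate to test whether the difference changes with brightness. If neighboring levels differ by nearly twelve hours, add one between them to clarify the direction.
7. Run the whole series again, as phases can move two or three hours between runs.

Write that PDF loss advances activity only if the mutants are earlier throughout. For now, you can say that activity peaked earlier at 900 lux and that dimmer light may remove or reverse the difference.

To say that the clock shifted, you would also need PER amplitude and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons. PER need not track behavior in these mutants.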